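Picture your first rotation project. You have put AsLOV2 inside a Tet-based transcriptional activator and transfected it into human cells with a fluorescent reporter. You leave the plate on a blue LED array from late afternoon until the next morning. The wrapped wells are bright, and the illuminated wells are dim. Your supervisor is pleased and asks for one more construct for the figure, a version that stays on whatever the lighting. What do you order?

Order Q513L, numbered as in full-length phototropin. The textbook locks, C450V for dark and I532E/A536E for lit, can still switch roughly twentyfold overnight. Blocking the flavin adduct need not block signaling, whereas Q513L disrupts the relay to the Jα helix.

Labs disagree here, so test yours. Run mutant, parent and LOV-free activator in darkness and under your real overnight exposure. Subtract plain-cell fluorescence, then divide dark by light. You want a ratio near one, with brightness like the dark parent's, because a dead protein ignores light too.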